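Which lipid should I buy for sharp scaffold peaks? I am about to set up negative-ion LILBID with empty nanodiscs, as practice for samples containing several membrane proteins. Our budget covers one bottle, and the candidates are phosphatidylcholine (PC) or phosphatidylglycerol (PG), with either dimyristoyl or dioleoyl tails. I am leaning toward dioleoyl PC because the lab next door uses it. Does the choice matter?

Scaffold peaks widen with the lipid they retain, and that depends on headgroup and tails together. By this measure, dioleoyl PC and PG are level, despite PG's charge, and dimyristoyl PC is similar. Dimyristoyl PG leaves roughly half as much. PG likely clings better when its tails are longer or more unsaturated. Smaller discs also keep slightly less of either dimyristoyl lipid. Buy dimyristoyl PG, and when you move on to real samples, verify that each protein retains its activity and oligomeric state in it.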